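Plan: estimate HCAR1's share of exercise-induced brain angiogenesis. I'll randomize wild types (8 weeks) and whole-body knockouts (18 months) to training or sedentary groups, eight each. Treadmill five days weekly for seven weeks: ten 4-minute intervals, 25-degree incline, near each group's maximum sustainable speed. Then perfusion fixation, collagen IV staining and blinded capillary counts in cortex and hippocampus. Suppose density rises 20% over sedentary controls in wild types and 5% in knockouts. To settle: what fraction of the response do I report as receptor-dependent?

The tempting calculation is (20 − 5)/20, or 75%, which assumes that your knockouts would have gained 20% if they had the receptor. But they start at 18 months, and the wild types at 8 weeks. Sedentary controls cancel the effect of age on baseline density, but not its effect on the response to training. Young brains remodel their vessels readily, whereas ageing blunts VEGF signalling and angiogenesis. If old wild types gained 10%, the receptor's share would be 50%, and if they gained 5%, it would be zero. Both are plausible, so age could explain the whole gap.

The training dose may differ too, since each group runs near its own maximum. Matching relative effort is sensible and should give both a substantial lactate rise, so a modest speed difference due to genotype would be unlikely to erase three quarters of the response. Here, though, the old mice will probably run considerably slower, adding to the age problem. Recording speed and post-run blood lactate would show how comparable the stimulus was.

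I wouldn't report any receptor-dependent fraction from this design, because age and genotype cannot be separated. You could say only that young wild types gained 20% and old knockouts 5%. Use age-matched animals, ideally littermates, either by running 8-week knockouts or by adding trained and sedentary 18-month wild types. Then estimate the genotype-by-training interaction. If 20% versus 5% persists with comparable training, report roughly 75%, with its confidence interval, as dependent on HCAR1 somewhere in the body.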